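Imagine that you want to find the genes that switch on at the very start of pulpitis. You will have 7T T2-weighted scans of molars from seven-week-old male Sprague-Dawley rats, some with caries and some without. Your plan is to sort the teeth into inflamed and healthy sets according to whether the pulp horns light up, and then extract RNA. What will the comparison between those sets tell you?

Define early pulpitis by histology before you compare any genes. Healthy horns in these rats nearly always light up, and slightly inflamed horns look similar, so your inflamed set would be full of normal teeth. Stage the decay with micro-CT and view each scan beside sound teeth of equal age. Broader brightness under deep decay, or darkening around an exposure, helps locate advanced inflammation, though that reading's accuracy remains unproven. For your early genes, stain sections for CD43 and CD68, assign the groups from those, and take RNA from neighboring sections.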